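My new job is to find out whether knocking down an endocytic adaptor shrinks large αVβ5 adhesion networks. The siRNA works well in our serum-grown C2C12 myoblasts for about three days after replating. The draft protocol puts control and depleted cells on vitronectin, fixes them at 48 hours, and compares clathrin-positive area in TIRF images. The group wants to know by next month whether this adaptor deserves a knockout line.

I cannot detect shrinkage unless the controls have networks. On vitronectin those take roughly ten days, well beyond my knockdown window, so both groups could look alike whatever the adaptor does. Fibrillar collagen I should produce them in one to three days.

I will mix cold collagen stock, 10× DMEM and 10× reconstitution buffer at 8:1:1, check for pH 7.4, and spin at 9,000 g for 3 minutes at 4 °C. A very thin film on chilled glass gets 5 minutes on ice, then 30 minutes at 37 °C in 5% CO₂. Cells go onto it wet, in 10% serum, for 48–72 hours.

The readout must change too. Networks are largely clathrin-free, so losing plaques could masquerade as losing networks. I will compare the area of interconnected, paxillin-negative αV and stonin1 signal, then report clathrin coverage within it separately.

Collagen's head start is supported only by representative pictures. Before the knockdown, I will count network-bearing control cells on both coatings at 24, 48 and 72 hours.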